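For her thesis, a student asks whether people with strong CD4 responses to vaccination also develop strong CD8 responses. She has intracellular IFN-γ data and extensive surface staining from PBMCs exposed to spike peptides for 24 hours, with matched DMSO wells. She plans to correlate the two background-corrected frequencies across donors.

**1. Why might the assay itself create a correlation?**

IFN-γ from specific T cells activates neighbouring MAIT, γδ and NK cells, which can form the bulk of producers after a day. Since most MAIT cells bear CD8, a strong CD4 response could raise the apparent CD8 response without any additional CD8 memory.

**2. Does background correction, or adding CD69, protect her conclusion?**

Neither does. The DMSO culture lacks the initiating response, so it contains no equivalent signal to subtract. CD69 marks activation whether it came from peptide recognition or from cytokines.

**3. What should she correlate instead?**

She needs frequencies among conventional T cells. Starting from single, live CD3+ events, she excludes γδ cells by TCRγδ and MAIT cells by Vα7.2 plus bright CD161. She then defines CD4 and CD8, finds each subset's IFN-γ+ fraction, and subtracts controls processed the same way. Repeating the assay at around eight hours is another route. How much of her correlation is artefactual is unknown, so she should plot it with and without the exclusions.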